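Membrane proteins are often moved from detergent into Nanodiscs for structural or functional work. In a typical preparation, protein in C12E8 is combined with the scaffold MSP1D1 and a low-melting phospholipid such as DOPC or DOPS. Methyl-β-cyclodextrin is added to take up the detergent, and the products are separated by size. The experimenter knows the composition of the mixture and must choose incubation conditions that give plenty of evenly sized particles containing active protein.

A fluid lipid is not enough to guarantee good assembly. Cyclodextrin sequesters detergent rapidly, and lipid exchange probably needs warmth to keep up. Working on ice therefore produces fewer well-formed discs, seen as a lower, broader peak that elutes early.

The remedy is a short warm step. Bring the glycerol-free mixture to 30 °C for 5 minutes. Add a single portion of cyclodextrin, equal in moles to all the detergent present, and mix at once. Maintain the temperature for 10 minutes at 100 µl scale or 15 minutes at millilitre scale. Only then cool the sample, centrifuge it at 100,000 × g for 20 minutes at 4 °C, and perform cold, detergent-free size exclusion, monitoring absorbance at 280 nm.

A lengthy incubation at 20 °C brings no benefit, while 40 °C gains little and may denature the protein. These temperature effects are known from empty discs, and their size for loaded discs is uncertain. For a delicate protein, test aliquots and adopt the lowest temperature that preserves both a sharp peak and activity.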